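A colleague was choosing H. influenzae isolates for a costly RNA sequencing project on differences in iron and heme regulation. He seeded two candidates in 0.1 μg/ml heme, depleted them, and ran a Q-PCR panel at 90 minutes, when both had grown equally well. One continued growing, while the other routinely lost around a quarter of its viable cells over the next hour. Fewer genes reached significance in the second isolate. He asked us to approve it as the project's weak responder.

Calling this isolate a weak responder could turn a sample preparation problem into the premise of the whole project. Erratic RNA widens the spread between replicates, so genes can miss significance despite being regulated. Equal growth at harvest offers no assurance, because heme-starved cells can yield unreliable RNA at their highest count. The losses over the following hour are reason to question the 90-minute panel.

Before approval, he should reseed the second isolate across several heme concentrations, expecting to need around 2 μg/ml. He should take half-hourly counts through at least 150 minutes and check total RNA and target yields in independent cultures, since the size of the decline does not predict the scatter. A suitable seed will sustain viability, give reproducible yields, and show reversible induction of hitA, tbp1 and hxuC with steady ompP2.

He should then repeat the panel with both isolates at the lowest concentration that works for both. Giving extra heme to only one would confound strain with treatment. A difference that persists under the shared conditions would be worth sequencing.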